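It is easy to declare a protein segment a gene activator because it lights up a reporter when fused to the DNA-binding protein TetR. In rodent malaria parasites, however, TetR can do that alone, by an unknown route. Releasing the whole fusion from DNA removes both contributions, flattering the segment.

Likewise, acid and base fed into a shallow well to switch a surfactant on and off create vortices that seem driven by surface tension. The vortices also form when no surfactant can be made, possibly because the feeds differ in density. Each time, whatever delivers the interesting ingredient produces a signal of its own.

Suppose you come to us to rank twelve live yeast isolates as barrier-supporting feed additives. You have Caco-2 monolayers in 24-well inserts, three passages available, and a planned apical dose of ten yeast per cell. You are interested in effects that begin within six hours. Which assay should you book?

Any helpful activity arrives inside a mass of growing yeast, just as the segment arrives on TetR and the surfactant depends on the feeds. Our transepithelial resistance (TEER) meter cannot separate the two. Across species, live yeast lift Caco-2 readings for around six hours, possibly by accumulating on the monolayer. Your winner might simply be the best at settling, and could even be loosening junctions.

Unlike bare TetR, a reference yeast offers no validated baseline to subtract. Include a harmless one, and a low dose of 0.1 yeast per cell, but book the fluorescence reader. Use TEER to qualify the inserts, then add Lucifer Yellow apically at 1 mg/mL with the yeast. Read the basal medium at 425 nm excitation and 540 nm emission, initially and hourly for seven hours or more. Dye builds up slowly, so choose the endpoint from a pilot. Rank isolates by fluorescence gain as a percentage of the untreated gain, and shortlist those reliably below 100.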